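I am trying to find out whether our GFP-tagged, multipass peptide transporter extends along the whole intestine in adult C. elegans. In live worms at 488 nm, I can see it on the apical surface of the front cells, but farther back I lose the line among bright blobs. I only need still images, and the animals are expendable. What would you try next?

Your transporter spans the plasma membrane, which makes it likely to survive heat fixation. The blobs are probably autofluorescent gut granules, and more gain would amplify them too. Give rinsed, levamisole-free adults about 1 ml of 95°C water, testing a few seconds to a minute, then cool them promptly. Granule fluorescence should nearly vanish while anchored GFP stays in position. Evidence is limited, so compare against live siblings and untagged worms at identical settings. Expect the lumen to become rounder, and keep any soluble, peripheral, nuclear interior or mitochondrial markers for live imaging.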